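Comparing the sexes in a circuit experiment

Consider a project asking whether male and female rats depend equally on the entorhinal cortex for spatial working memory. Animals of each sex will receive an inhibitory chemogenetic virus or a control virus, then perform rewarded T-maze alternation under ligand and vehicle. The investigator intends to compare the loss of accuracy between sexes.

Both sexes could appear unaffected despite a real impairment. With subicular inhibition, ordinary alternation misses a deficit that maze rotation exposes. If compensation through arm cues is responsible, entorhinal deficits might escape similarly.

Pretrain and interleave both versions at equal delays. For rotation, turn the maze unpredictably by 90° or 180° after the sample, keep the starting room position, and reward the room location opposite the sample. Compare the sexes with rotation if it increases the overall deficit while controls remain well above chance. If stationary trials reveal the deficit equally well, use those.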